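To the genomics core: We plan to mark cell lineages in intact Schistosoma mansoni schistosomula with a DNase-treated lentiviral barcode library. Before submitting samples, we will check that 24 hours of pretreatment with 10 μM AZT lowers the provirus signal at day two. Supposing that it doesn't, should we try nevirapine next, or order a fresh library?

Reply: Both options assume that a drug in the dish will act within the animal. Wherever that is unproven, a failure to inhibit may reflect drug delivery and say nothing about the process under test.

In these larvae, expect similar signals with and without AZT, even if your barcodes integrate. Nevirapine, which needs no activation, can be equally ineffective, as can an integrase inhibitor. Exclusion or export might explain this, though neither has been tested and the observations are limited. You could end up discarding a good library.

Instead, heat an aliquot at 65°C for two hours and compare it with an equal dose of active library. At 24–48 hours, early and late cDNA from the heated aliquot should be close to background. Then send us DNA for vector–genome junction sequencing, since heating can't exclude unintegrated DNA delivered by intact particles. We require the vector end joined to at least 30 uniquely mapped worm bases. If both checks pass, keep your library.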